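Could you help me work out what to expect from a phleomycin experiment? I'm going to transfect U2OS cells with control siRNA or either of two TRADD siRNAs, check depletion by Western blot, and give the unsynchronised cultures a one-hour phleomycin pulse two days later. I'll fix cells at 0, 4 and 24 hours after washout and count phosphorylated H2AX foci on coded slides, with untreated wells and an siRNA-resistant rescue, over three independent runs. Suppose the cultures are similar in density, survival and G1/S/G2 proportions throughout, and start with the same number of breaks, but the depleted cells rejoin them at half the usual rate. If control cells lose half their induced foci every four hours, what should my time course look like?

Halving the rejoining rate doubles the half-life of the breaks. Assuming that foci follow the breaks and decay exponentially, the four-hour control half-life becomes eight hours after TRADD depletion.

A cell-cycle shift could mimic slow repair, because phase affects both pathway choice and background H2AX phosphorylation. That would require the cultures to differ in phase distribution, and yours have similar G1/S/G2 proportions throughout, so it cannot account for the gap. Their similar density and survival also make dilution by division or selective cell loss unlikely explanations.

After subtracting the matching untreated counts and setting the washout value to 100%, expect approximately the following induced foci.

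| Time after washout | Control | Either TRADD siRNA | Rescue |
|---|---|---|---|
| 0 hours | 100% | 100% | 100% |
| 4 hours | 50% | 71% | 50% |
| 24 hours | 2% | 12.5% | 2% |

The curves should start together and separate clearly by four hours. By 24 hours, control and fully rescued cells should be near background, while depleted cells retain about an eighth of their induced foci.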